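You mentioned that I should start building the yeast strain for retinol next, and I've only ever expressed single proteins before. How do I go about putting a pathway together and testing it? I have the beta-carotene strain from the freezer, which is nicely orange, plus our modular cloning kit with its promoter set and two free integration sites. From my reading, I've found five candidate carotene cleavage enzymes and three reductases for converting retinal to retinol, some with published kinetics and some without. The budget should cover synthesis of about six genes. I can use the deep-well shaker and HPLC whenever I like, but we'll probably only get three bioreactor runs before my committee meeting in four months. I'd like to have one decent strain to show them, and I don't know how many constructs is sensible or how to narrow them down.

I'd build about a dozen strains in two rounds, choosing the cleavage enzyme first and the reductase second. Synthesize four cleavage enzymes and two reductases, codon optimized for your kit and host. Favor demonstrated activity in yeast over kinetics, then diversity. Blh from marine bacterium 66A03 and human RDH12 are good choices if they're on your list.

1. In weeks 1 to 3, establish the assay while the DNA is coming. Run standards for retinol (325 nm), retinal (about 380 nm) and beta-carotene (450 nm), and check recovery from spiked cultures. Retinoids degrade readily, so use amber vials, dim light and BHT.
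2. In weeks 4 to 6, integrate each cleavage enzyme at the first site under the same strong promoter. Test three PCR-verified clones each, plus the parent, for 72 hours at 30 °C in 0.5 to 1 mL medium with 10 to 20% dodecane containing BHT. Analyze overlay and pellet, and rank by retinal plus retinol, since yeast reduces some retinal itself. Paler colonies may simply have lost carotene genes.
3. In weeks 7 to 10, take the best two strains and add each reductase at the second site under a medium or strong promoter, giving eight strains. Vary promoters and terminators between cassettes to limit recombination.
4. In weeks 11 and 12, confirm the best three in flasks, choosing on retinol titer, growth and consistency.
5. Use one reactor run around week 8 to learn the feeding and overlay with an early strain. Run the winner in week 13 and repeat it in week 14, leaving some slack.

Let the leftovers guide any adjustment. Abundant carotene in a healthy culture calls for more cleavage enzyme, retinal calls for more reductase, and depleted carotene suggests precursor supply is limiting. If retinal climbs and growth falters in week 13, consider giving the last run to a strain with slower cleavage but a similar flask titer. Retinal is a reactive aldehyde, so making it more slowly might help at reactor rates, though the overlay may be protection enough. If cloning slips, carry just one cleavage enzyme forward with both reductases under a strong promoter. That still gives you a good chance of one reproducible producer for the committee.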